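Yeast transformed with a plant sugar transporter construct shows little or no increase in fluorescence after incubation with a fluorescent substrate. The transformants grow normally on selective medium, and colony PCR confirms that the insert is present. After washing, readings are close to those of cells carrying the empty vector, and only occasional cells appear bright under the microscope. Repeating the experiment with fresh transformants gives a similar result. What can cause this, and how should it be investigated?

Most likely, too few cells have the transporter at the plasma membrane, through weak expression or retention inside the cell. Growth on selection and colony PCR only show that the DNA is there. The occasional bright cells could be high expressers, but dead cells also take up dye, so they are not yet evidence of transport.

First, repeat the assay with empty vector and a transporter known to carry your substrate, such as AtSUC2 for esculin, and add propidium iodide. Disregard bright cells that stain with it. A failed positive control points to the assay, while a working one points to your construct, your protein or conditions that suit only the control. Then consider these causes:

1. Expression or targeting may be poor. Sequence the insert and junctions, and check the induction conditions, since glucose represses GAL promoters. Image a GFP fusion: a smooth rim suggests plasma membrane, whereas a nuclear ring or vacuolar signal indicates it is elsewhere. Try growth at 20 to 25 °C, a different promoter strength or a codon-optimised gene. For westerns, warm samples at 37 °C, as boiling aggregates transporters.
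2. The protein may not accept the analogue. Type I sucrose transporters carry esculin well, for example, while many others do not. Good surface localisation without uptake under suitable conditions makes this the leading explanation, so test the natural sugar.
3. The conditions may be unsuitable. For a proton symporter, start with log-phase cells, pH 4 to 5 and, for esculin, 1 mM for an hour at 30 °C. Low-affinity sucrose transporters such as SUT4 types can stay at background with so little substrate, so try 8 mM at pH 5 for those. This does not always help, so check against empty vector at the same concentration and confirm that 20 mM sucrose partly inhibits uptake. Wash quickly in ice-cold buffer, especially with facilitators such as SWEETs, which let substrate back out. Check the filters and normalise to cell density.

If fluorescence remains negative, use labelled sugar uptake or growth complementation, with EBY.VW4000 for hexoses or SUSY7/ura3 for sucrose. Xenopus oocytes or plant protoplasts are the fallback for proteins that yeast will not target correctly.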